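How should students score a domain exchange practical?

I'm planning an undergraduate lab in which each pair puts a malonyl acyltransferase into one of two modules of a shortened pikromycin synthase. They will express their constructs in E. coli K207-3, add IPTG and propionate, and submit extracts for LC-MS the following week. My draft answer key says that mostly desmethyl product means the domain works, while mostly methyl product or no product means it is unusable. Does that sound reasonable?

Your feed contains propionate but no malonate. In K207-3 grown that way, malonyl-CoA supply limits the desmethyl product. A usable domain can give 20 to 30 times more methyl product, or nothing detectable at some swap positions, so your key could fail a good exchange.

Before term, prepare K207-3 with Rhizobium trifolii matC and matB integrated downstream of ompW under lacUV5. These let the cells import malonate and convert it to malonyl-CoA. Have students grow their constructs in this host in EZ-rich medium at 37 °C to an OD600 near 0.6, cool to 18 °C, and add 0.1 mM IPTG and 20 mM propionate. Three cultures also get 20 mM neutral disodium malonate, and three get none. After six days of shaking, they measure both titres and calculate the molar ratio.

Supplementation can swing that ratio more than a hundredfold toward desmethyl product, although your LC-MS method should be ready for only about 1 mg/L. Change the key so that a poor propionate-only result counts as undetermined, and have students judge the domain from their supplemented cultures.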